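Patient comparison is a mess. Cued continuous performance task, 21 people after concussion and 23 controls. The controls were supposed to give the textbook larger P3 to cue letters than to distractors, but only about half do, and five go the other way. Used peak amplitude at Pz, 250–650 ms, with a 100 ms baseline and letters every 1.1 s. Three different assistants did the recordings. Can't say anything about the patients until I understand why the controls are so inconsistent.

My best bet is that the controls differ in whether they use the cue, with noisy peak scoring turning some small effects into reversals. Someone who prepares on the cue should give it a large P3, while someone who waits for the target and thinks back may not, despite knowing the rule just as well. Three assistants stressing speed or accuracy differently could produce that split.

Scoring is cheapest to fix, so I'll start there. A 250–650 ms peak search can catch late P2 or alpha, and peaks grow with noise. I'll use mean amplitude over Pz, P3 and P4 at about 350–550 ms, then compare odd and even trials. If the reversals vanish or the halves disagree, it's mainly measurement. If both halves agree, the differences are systematic.

Next I'll plot each control's effect against target RT and the CNV at Cz in the last 200 ms before the next letter, marking points by assistant. Slow responses and little CNV in those lacking the effect would support strategy. The cue P3 doesn't track preparation in every task, so I'll check whether it's larger before each control's fastest third of responses than their slowest. With about seven controls per assistant, clustering is only a hint, so I'll also have each give me their instructions verbatim, and check their reference, channel labels and event codes.

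The other candidate is contamination of the distractor average. Nontargets straight after a cue are no-go trials with their own P3 and a CNV in the baseline, and at 1.1 s, activity after a target can spill into the next epoch. I'll keep only distractors that follow another distractor, use a 200 ms baseline, and inspect epochs extending back to the previous letter. If that rescues the five reversed cases, it was binning or overlap.

I'll settle the pipeline before applying it to patients, and keep controls unless there's a technical fault. If strategy is responsible, a smaller cue P3 in patients could simply mean more cautious responding, and new sessions need scripted instructions, practice and speed feedback. For these data, I'll check that assistant isn't confounded with group, include it in the model, and fall back on target and no-go P3 as exploratory measures if the cue effect stays unreliable.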